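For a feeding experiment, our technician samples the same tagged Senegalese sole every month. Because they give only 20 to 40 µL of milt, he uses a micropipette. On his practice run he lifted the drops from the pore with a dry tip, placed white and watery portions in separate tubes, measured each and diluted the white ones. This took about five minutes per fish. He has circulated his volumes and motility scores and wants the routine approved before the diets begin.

He should fill the tip with extender beforehand and draw all the milt directly into it, without separating portions. Even white sole milt can be assumed to carry urine, which seems to activate sperm by shifting osmolality and pH. His five careful minutes therefore cost motility and keeping quality, while the watery tubes take usable sperm out of the sample. Differences in handling time could also obscure any effect of diet.

The revised routine is as follows.

1. Before netting a fish, take up 80 µL of modified Leibovitz extender, which is four times his lowest yield. Use an adjustable pipette with spare capacity, and leave no air at the opening of the tip.
2. Gently massage the testes repeatedly, then work along the sperm ducts to the pore.
3. Wind the volume setting upwards to draw each emerging drop into the extender, watery or not, and mix gently. If this proves awkward, use a 1 mL syringe loaded the same way. Include the first drop, which may be the most motile, although support for that is weak.
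4. Expel into a microtube, measure the total by pipette and subtract 80 µL. A total of 110 µL means 30 µL of milt.
5. Bring the extender to four times the milt volume, which in that case takes another 40 µL. Where the preload was already too generous, log total volume divided by milt volume as the dilution factor.
6. Keep the tube over ice until it goes into the refrigerator at 4°C.
7. Score three separate activations of 1 µL in about 20 µL of seawater, each at 30 seconds. Record nearly motionless samples, but do not use them for breeding.

For each diet, he should report how many samples remain motile and how motile those are. He should score promptly and retest after storage, since chilled samples still deteriorate within hours. Because the pipette version is an adaptation, he can verify it by collecting both ways from each practice fish in alternating order.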